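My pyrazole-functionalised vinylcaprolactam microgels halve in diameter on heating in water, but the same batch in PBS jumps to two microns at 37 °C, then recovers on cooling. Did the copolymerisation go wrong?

Probably not. Halving in diameter in water shows that you have a responsive network, and the jump in PBS is almost certainly reversible aggregation. Swollen microgels are stabilised by their hydrated outer chains, but once collapsed they depend on a small surface charge, mostly from the initiator. PBS screens that charge, so they stick together until cooling rehydrates them. Salt also lowers the transition temperature a little, and a simple pyrazole is essentially uncharged at pH 7.4, so it offers no protection.

To confirm this, run DLS from 20 to 45 °C in 2 °C steps, using 1 mM phosphate at pH 7.4 with 0, 10, 50 and 150 mM NaCl. Use about 0.1 mg/mL and allow five minutes per step. You should see normal shrinkage at low salt and an abrupt rise at higher salt. A size that grows with time or particle concentration settles it. Don't read much into the two micron figure, since DLS is unreliable for sedimenting flocs.

If you only need the swelling curve, use the dilute buffer and report the aggregation temperature in PBS separately. If you need isotonic conditions with this batch, try 5 to 10 mM HEPES with about 280 mM sucrose, correcting the viscosity and refractive index for DLS. Adding 0.1% Pluronic F127 before warming is also worth a try in PBS, if your experiment tolerates surfactant.

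For lasting stability in PBS at 37 °C, I would remake them with PEG methacrylate of 1 to 2 kDa, starting at 5 to 10 wt% of total monomer and adding it shortly after nucleation to favour the surface. That gives a steric layer which survives salt. A few mol% of a sulfonate monomer is the fallback, though it raises and broadens the transition.

Before a full DLS run on each new batch, stand a vial in PBS at 37 °C for an hour. Uniform cloudiness can be simple collapse, but flakes or sediment mean it needs more stabiliser.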